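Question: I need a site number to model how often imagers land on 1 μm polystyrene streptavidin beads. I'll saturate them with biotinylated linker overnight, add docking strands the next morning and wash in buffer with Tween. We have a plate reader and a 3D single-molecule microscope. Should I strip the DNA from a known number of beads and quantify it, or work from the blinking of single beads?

Best answer: Stripping takes the molecules out of the setting in which they have to work. Any assay that does so loses the distinction between exposed and obstructed copies, and can give a precise total that exceeds the active one. Your plate reader would see every released strand, including any that no imager could have touched. The model would then expect too many landings, and you might misread the discrepancy as slow binding.

There is room for a large error. With this assembly, DNA-PAINT can detect hundreds of sites on a bead nominally holding 3 × 10⁵, about a thousandfold fewer. The evidence comes from one bead product, and nobody has established whether crowding keeps docking strands off, keeps imagers out, or is involved at all.

So use the blinking. Choose HILO with an astigmatic lens, since TIRF sees only the underside. Start with 500 pM imager, 100 ms frames and a 30-minute movie. Isolate each bead's localization cloud and merge consecutive detections into events. Simulate the event total for different site numbers, and invert this for every bead. As a rough check, sites should be near events divided by 0.9, for an on-rate of 10⁶ M⁻¹ s⁻¹. Keep that on-rate in your model.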